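A marker is called specific after somebody has looked in a limited number of places. Look elsewhere and it may have other owners.

Take MPP8, a protein used to map the gene-silencing complex HUSH. It also sits on the genome independently, so it can indicate more HUSH where there is actually less.

Or take the lineage reporter used to count mouse innate lymphoid cells. T cells carry it as well, and those displaying little T cell receptor can slip in and inflate the count. Replication cures neither error.

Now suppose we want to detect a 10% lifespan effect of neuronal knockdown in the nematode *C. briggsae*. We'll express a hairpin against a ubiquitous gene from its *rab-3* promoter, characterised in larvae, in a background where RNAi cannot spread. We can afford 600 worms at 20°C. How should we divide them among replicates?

Our promoter is the marker, and old age is the unexamined place. If other tissues enter, as those T cells do, more replicates will just sharpen an effect that we wrongly assign wholly to neurons.

In *C. elegans*, *rab-3* transgenes can express in the intestine from about adult day 5, and can enable silencing there, so lifespan effects may belong to either tissue or both. For *C. briggsae*, that is grounds for suspicion. Before allocating animals, test promoter-driven silencing of a fluorescent reporter across tissues on days 1, 5, 10 and later. If the gut responds, divide each replicate among control, *rab-3* and intestine-only knockdown.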